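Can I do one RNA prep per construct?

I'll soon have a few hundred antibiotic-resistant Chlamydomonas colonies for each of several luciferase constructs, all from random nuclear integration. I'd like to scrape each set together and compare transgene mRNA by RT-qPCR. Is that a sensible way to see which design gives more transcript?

Antibiotic plates select for resistance, and often most survivors don't express the reporter. RT-qPCR on such mixtures can miss differences that luciferase detects, though the evidence is limited to one study.

Labs get very different proportions, so assay 96 random clones per construct against the parent. If positives are a minority for any construct, screen about 160 of each, retest the brightest five, and pool those equally for RNA. Otherwise try scraping, and enrich if only activity differs. Label enriched results as top expressers, and state the fraction positive separately.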